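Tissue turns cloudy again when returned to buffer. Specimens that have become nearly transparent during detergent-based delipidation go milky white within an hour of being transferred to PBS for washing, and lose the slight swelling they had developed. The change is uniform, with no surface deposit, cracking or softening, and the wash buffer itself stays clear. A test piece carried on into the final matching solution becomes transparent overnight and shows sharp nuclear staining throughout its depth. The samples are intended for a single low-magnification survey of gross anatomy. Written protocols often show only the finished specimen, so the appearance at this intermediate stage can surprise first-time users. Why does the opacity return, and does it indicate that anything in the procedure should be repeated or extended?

This is normal, and nothing needs repeating or extending. Your test piece has given the result that matters: it became transparent in the final solution, with sharp nuclei throughout its depth.

Delipidation removes much of the scattering lipid, but leaves a protein framework with a refractive index well above that of water. Detergent cocktails often have a raised index and also swell the tissue, both of which reduce scattering and give partial transparency. PBS, at about 1.33, washes those components out and reverses the swelling, so the mismatch returns and the tissue turns white. The final medium, typically 1.45 to 1.52 for aqueous methods, reduces that mismatch again. Uniform whitening in clear buffer, without deposits or damage, is just what you would expect.

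Finish the scheduled washes, since detergent carried over can precipitate later, and treat the remaining specimens as you did the test piece. A common schedule is several hours to overnight in half-strength matching solution, then one to two days at full strength, gently rocking in at least ten tissue volumes. Blot off excess buffer first and change the full-strength solution once, because carried-over PBS lowers its index. Further delipidation would add little to a low-magnification survey, while risking softer tissue and loss of signal.

Specimens thicker than the test piece will take longer, with twice the thickness needing roughly four times as long. They are ready when a printed grid is sharp through the thickest part and no wavy streaks appear in the surrounding liquid. If one keeps a cloudy centre, give it fresh medium and another day or two. Only a core that stops improving and hides anatomy you need would justify washing it back for more delipidation.

Photograph one specimen over the grid at each stage and add the pictures to your protocol, so the next person expects the milky phase.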